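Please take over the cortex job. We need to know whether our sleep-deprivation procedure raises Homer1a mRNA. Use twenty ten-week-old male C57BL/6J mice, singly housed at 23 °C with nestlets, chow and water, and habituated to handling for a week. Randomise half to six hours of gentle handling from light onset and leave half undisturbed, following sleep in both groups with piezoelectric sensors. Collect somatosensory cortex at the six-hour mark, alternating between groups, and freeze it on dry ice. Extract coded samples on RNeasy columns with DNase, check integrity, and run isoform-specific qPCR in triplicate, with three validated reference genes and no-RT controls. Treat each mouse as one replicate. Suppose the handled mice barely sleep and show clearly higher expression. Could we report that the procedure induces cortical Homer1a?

The transcript begins in active cortical neurons, so we can start there and work towards the qPCR value. Homer1a accumulates during waking and falls during sleep. Six hours after light onset, undisturbed mice should have slept substantially, while handled mice have stayed awake. Alternating collection keeps circadian time matched, and a brief awakening just before death should add little, because this transcript takes considerably longer than a few minutes to accumulate.

Some of the signal could come from touch, whisker stimulation or stress, especially in somatosensory cortex. Habituation reduces novelty without removing those inputs. That would matter if we attributed the increase to sleep loss alone, but our claim concerns the procedure, which includes them all. Handling could also disturb the piezoelectric readings, yet errors in scoring sleep would not create a difference in RNA.

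Once the tissue is out, the message could degrade or be lost on the column. Freezing and integrity checks address degradation, and RNeasy retains messenger RNA of this size well, with no evident reason for recovery to differ between groups. Homer1a's distinguishing sequence comes from a region that is intronic for the long isoforms, so genomic DNA could imitate it, but DNase and no-RT controls cover that route. Unspliced Homer1 RNA could contribute a little, although it is short-lived and unlikely to explain a clear increase. Mature long isoforms are excluded by the primers.

Finally, we divide by the reference signal. A reference that fell with waking could manufacture an apparent rise, but three validated genes make that unlikely. Single housing and room temperature are shared by both groups, and nestlets limit cold stress.

I would go ahead as planned. With the stated outcome, the risk of a misleading result is low, and I would be confident reporting that six hours of this gentle-handling procedure raises Homer1a mRNA in the somatosensory cortex of male C57BL/6J mice, relative to undisturbed controls collected at the same time.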